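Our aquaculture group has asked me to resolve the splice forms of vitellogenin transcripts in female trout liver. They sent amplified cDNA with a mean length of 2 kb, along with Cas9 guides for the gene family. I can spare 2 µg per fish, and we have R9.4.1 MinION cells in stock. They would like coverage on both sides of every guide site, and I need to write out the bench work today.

I'll count ends first. Three times 2 µg, divided by 2 kb, makes about 3 pmol, or fifteen times what I'd have with 30 kb genomic fragments. Removing phosphates leaves every 3′ hydroxyl available. After tailing, these seem to join the adapter's phosphorylated strand while the motor strand stays unattached. Those adapters would ride through my washes and tie up more than half the pores, so blocking is the step I can't skimp on.

1. I'll make up 2 µg of cDNA to 50 µL in transferase buffer with 0.25 mM CoCl₂, 0.1 mM ddGTP and 20 U terminal transferase. It gets the full two hours at 37 °C, then 20 minutes at 75 °C and a bead cleanup.
2. Heat-labile phosphatase comes next, for 30 minutes at 37 °C, with five minutes at 80 °C to stop it.
3. I'll add 10 pmol of guide-loaded Cas9 and allow 15 minutes at 37 °C.
4. Bound Cas9 would mask one end and skew coverage toward the PAM side. I'll remove it with thermolabile protease for 10 minutes at 56 °C, then inactivate for 15 minutes at 70 °C, after checking those temperatures against our enzyme's sheet. This should be worth about fourfold in yield.
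5. Finally, I'll dA-tail, ligate adapters, and purify using 0.4× beads and Short Fragment Buffer.

I'll stay for the first 30 minutes of sequencing. Lots of adapter would point to an unfinished block, while vacant pores would point to a shortage of adapted target. Afterward I'll calculate reads per available pore per minute and see whether alignments leave each cut both ways. A little foreign DNA bearing a guide site will let me count artificial joins to trout cDNA.

I shouldn't promise a yield. Experience with this approach is confined to abundant human repeats on R9.4.1, and a handful of fish genes could give far fewer on-target reads. One fish goes first.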